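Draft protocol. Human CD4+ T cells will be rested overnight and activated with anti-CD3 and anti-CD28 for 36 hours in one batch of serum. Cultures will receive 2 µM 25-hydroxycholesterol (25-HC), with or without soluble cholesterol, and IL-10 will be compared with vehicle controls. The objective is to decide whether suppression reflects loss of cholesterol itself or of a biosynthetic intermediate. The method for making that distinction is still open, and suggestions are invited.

Comments. Serum lipids vary between batches, but using a single batch keeps that background constant. The harder matter is that separating a product from its precursors requires a condition with the product present and the precursors still withheld. Adding product to inhibited cells creates that condition only if the addition leaves the inhibition intact. Otherwise both may be available again.

Your wells with both sterols are meant to be that condition, and a recovery of IL-10 there would invite you to rule the intermediates out. In this system, though, soluble cholesterol relieves the repression of SREBP-2 targets by 25-HC. This runs against the usual feedback model and remains unexplained. The protocol must therefore establish the state of the pathway during rescue.

1. Add a cholesterol-only arm, and run all four conditions within each donor.
2. Harvest RNA at 36 hours and measure LDLR, HMGCS1, FDFT1 and DHCR7. Subtract reference Ct from target Ct, calculate 2^(−ΔCt), and divide by the donor's vehicle value.
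3. Test the need for pathway activity independently, titrating atorvastatin around 5 µM with and without 250 µM mevalonate.
4. If IL-10 recovers with both sterols while the transcripts stay low, report a probable bypass. If the transcripts also recover, report that cholesterol counteracted 25-HC and that this add-back cannot decide between cholesterol and an intermediate.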